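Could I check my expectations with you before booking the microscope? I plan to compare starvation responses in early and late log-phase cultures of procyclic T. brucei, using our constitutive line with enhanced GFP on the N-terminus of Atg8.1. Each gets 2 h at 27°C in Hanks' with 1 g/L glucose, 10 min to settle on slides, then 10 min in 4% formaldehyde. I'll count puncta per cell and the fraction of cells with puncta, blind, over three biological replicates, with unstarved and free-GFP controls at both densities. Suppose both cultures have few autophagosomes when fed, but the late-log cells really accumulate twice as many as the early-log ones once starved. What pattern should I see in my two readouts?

Your two readouts scale differently, because puncta per cell can keep rising while the fraction of positive cells stops at 100%. If puncta are distributed roughly at random, a rise in the mean from 0.5 to 1 takes the positive fraction from about 39% to 63%. Going from 1 to 2 takes it from 63% to 86%, and going from 2 to 4 only from 86% to 98%. A subpopulation of non-responders would lower that ceiling. The counts themselves could be compressed by overlap, but a few spots of roughly 0.5 µm in a cell about 20 µm long should mostly be resolvable with z-stacks.

GFP, at 27 kDa, is about twice the size of Atg8.1, so it could conceivably disturb recruitment. However, an N-terminal tag leaves the C-terminal glycine available for lipidation, and both cultures carry the same fusion. To distort the ratio, the tag would have to act quite differently at the two densities, which is unlikely. Your fed and free-GFP controls should also expose spontaneous aggregation.

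I also considered whether the denser culture could exhaust its glucose. Hanks' supplies about 5.6 mM, and 10 million cells per mL would consume roughly 1 mM or less in 2 h, leaving a comfortable margin. Settling adds only about 8% to the starvation time, equally for both cultures.

You should therefore see low values in both fed cultures, a clear rise on starvation, and about twice as many puncta per cell in the starved late-log sample, averaged over all cells including those with none. The positive fraction should also be higher in late log, but probably by less than twofold, and only slightly if most early-log cells already have puncta. Free GFP should stay diffuse. Go ahead and book, using puncta per cell as your main readout.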